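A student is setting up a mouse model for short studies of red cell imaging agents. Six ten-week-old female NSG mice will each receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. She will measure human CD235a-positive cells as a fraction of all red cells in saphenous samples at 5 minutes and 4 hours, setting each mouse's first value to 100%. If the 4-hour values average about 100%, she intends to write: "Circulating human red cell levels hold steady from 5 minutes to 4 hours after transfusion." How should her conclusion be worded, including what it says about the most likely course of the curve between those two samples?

The two samples share a mouse, a sampling site and a stain, but differ in history. At 5 minutes, the animal has just received over a tenth of its blood volume as foreign cells and plasma. At 4 hours, those cells have had time both to redistribute and to be destroyed. Normalization conceals whatever happened before the first bleed.

Plasma volume changes cancel in a ratio of red cells, and small bleeds remove both species proportionally. Simple mixing should be nearly complete by 5 minutes. Both readings could share a background floor, but the dose should give roughly 10% human cells, so the raw percentages would expose that.

Clearance is harder to dismiss. NSG mice lack functional lymphocytes but retain phagocytes that remove human red cells readily, making four hours without loss surprising. Equal endpoints could instead mean that cells entering the circulation offset those removed. Human red cells are larger than mouse cells, and unwashed, leukocyte-rich blood brings antibodies, platelets and white cells that may encourage temporary trapping in the lungs, liver or spleen. The first sample may therefore already be depressed.

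The shape then depends on timing. A later dip with full recovery would require almost every trapped cell to escape destruction. Trapping during the first passes, followed by release that fades while clearance continues, needs no such assumption. It produces a rise and then a fall through the starting value.

She should write: "The circulating human red cell fraction at 4 hours averaged about 100% of its 5-minute value. Intermediate levels were not measured and cannot be assumed steady. They most likely rose as initially trapped cells were released, then fell through clearance, although this course is a tentative inference." Confidence is high that "hold steady" is unsupported, but only modest in the predicted shape.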